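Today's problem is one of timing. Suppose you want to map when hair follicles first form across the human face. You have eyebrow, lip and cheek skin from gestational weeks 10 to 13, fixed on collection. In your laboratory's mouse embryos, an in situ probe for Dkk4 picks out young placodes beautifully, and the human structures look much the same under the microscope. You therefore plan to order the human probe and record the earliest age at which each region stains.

Build that map with EDAR, FGF20 or SHH, and expect DKK4 to be blank. In uncultured human fetal skin, DKK4 sits at background even in placodes that express other WNT targets. Nobody knows why, but if you relied on it, you would score skin full of placodes as having none. An RT-PCR band offers no reassurance, because amplification finds transcripts too scarce to see in sections.

If you also want to say something about DKK4, stain it beside EDAR, which locates the placodes and shows that their RNA survived. Then give the probe something to find. Culture fresh human fetal skin on filters for about 20 hours at 37°C in DMEM with 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2. A vehicle control should stain weakly, and the treated skin much more strongly.

With those controls working, blank native placodes mean "below detection". If the treated skin is blank too, troubleshoot the probe and the stimulation. The human evidence is limited, so run these checks yourself, and remember that trace or fleeting expression remains possible.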